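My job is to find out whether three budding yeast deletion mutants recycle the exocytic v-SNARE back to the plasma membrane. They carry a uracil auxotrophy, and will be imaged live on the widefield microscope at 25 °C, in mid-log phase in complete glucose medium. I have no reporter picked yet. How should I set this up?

The customary choice is GFP-Snc1, which means letting one of two related proteins report for both. Such a choice can mislead when it is carried beyond the conditions that made it customary, since relatives needn't respond alike to change.

That happens with this pair in acetate starvation. At low expression, GFP-Snc1 turns diffuse for unknown reasons, so compartments seem to be missing. That job needs GFP-Snc2, which stays bright, and an integral Golgi marker such as Drs2, since peripheral ones can detach.

My cells, though, will be growing in glucose, and recycling during growth is just what Snc1 is established for. I'll express the standard GFP-Snc1 construct in the parent and all three mutants, image at matched exposures, and compare bud-membrane signal with internal signal.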